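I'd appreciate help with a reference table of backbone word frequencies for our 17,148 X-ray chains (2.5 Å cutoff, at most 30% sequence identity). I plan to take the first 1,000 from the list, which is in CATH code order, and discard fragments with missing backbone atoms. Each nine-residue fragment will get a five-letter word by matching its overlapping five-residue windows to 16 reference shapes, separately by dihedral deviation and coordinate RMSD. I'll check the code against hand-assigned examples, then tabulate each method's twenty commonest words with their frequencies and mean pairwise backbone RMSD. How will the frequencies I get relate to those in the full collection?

CATH codes sort structures first by secondary structure class: mainly alpha, then mainly beta, then alpha-beta. Within each class they group architectures and folds. Backbone words largely encode that same secondary structure, so a chain's position in your list strongly predicts its vocabulary.

A random draw of 1,000 chains would estimate common word frequencies well, but your first 1,000 are not random. They make up about 6% of the list, whereas mainly alpha proteins are roughly a fifth of a typical collection. You will therefore sample almost entirely that class, probably mostly orthogonal bundles.

The all-helix word and helix-capping words will be strongly overrepresented, while strand and hairpin words will be scarce, and some will drop out of the top twenty. Both assignment methods will inherit this bias, and their RMSD comparison will mostly describe helices and their connecting loops. Hand-checking assignments will not expose it.

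Run all 17,148 chains, sampling pairs for the RMSD calculation if necessary, or shuffle the list before taking 1,000.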